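When does a cut piece of DNA prove that it was repaired? Mismatch repair assays count molecules that the enzyme PstI can cut again. But PstI can nick one strand of an unrepaired molecule, and if the repair nuclease has nicked the other nearby, identical fragments appear. Controls lacking that nuclease look reassuringly clean.

Any readout with two possible sources credits both to the expected one, and a control exposes this only if it retains the unwanted source.

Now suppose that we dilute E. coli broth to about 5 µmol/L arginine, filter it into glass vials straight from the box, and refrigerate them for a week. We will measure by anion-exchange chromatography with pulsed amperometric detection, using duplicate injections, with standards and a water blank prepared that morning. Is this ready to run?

Arginine barely sticks to this column, so other early arrivals are integrated with it, just as both kinds of fragment join one band. Our morning blank resembles the clean control, because it omits something the samples experience: a week in the vial.

You might expect glass to remove arginine. In fact, unwashed glass adds an overlapping peak, worth roughly 0.6 µmol/L fresh and 2.5 after a refrigerated week. We could overstate production by 40 to 50 percent.

So change the plan. Put samples, standards and blanks in polypropylene. Because the size of the effect may vary with supplier, inject water from each vial type, both fresh and after the full week, and look for added signal.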